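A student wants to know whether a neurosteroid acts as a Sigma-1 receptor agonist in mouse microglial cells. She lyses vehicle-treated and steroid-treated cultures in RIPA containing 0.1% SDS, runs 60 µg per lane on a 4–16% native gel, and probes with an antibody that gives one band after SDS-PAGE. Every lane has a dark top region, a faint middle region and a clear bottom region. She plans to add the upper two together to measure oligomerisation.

**1. What is wrong with her sum, and how should she identify the regions?**

The top region is probably non-specific. Heavily loaded RIPA lysate can give strong signal there even when the cells have no receptor. One clean denatured band does not rule this out, because native gels present different epitopes and complexes.

She should run wild-type and knockout lysates on the same native gel and accept only regions that vanish in the knockout. She should also compare about 25 and 60 µg. Background should weaken at 25 µg, although fading alone proves nothing. The heavier load reveals weak oligomers and is usable if the regions stay separate. Finally, treating intact cells with the antagonist BD-1047 at 2 µM for three hours should move signal from bottom to middle. If these controls agree, the top is non-specific, the middle is oligomers, and the bottom is protomers, possibly including dimers. Until then, the labels are provisional.

**2. Suppose the top, middle and bottom read 80, 10 and 70 units. What should she report?**

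With middle intensity O and bottom intensity P, the oligomer fraction is O/(O+P), or 12.5%, and the protomer fraction is P/(O+P), or 87.5%. Her original sum would give about 56% oligomer and compress any drug effect. She should calculate within each lane and avoid normalising to a denaturing blot, where antibody reactivity may differ.

**3. How should she test the steroid, and what can she conclude?**

Receptor in this buffer is already mostly protomer, so an agonist alone may show nothing. She should find a low antagonist dose that still stabilises oligomers, perhaps 0.05 µM, titrate the steroid alongside it, and compare with antagonist alone. PRE-084 is the positive control. A 100- to 1,000-fold excess may be needed and could disturb membranes, so a fall in oligomers needs functional confirmation. The approach has been validated only narrowly, and her fractions will describe the extract without establishing stoichiometry or proportions in living cells.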